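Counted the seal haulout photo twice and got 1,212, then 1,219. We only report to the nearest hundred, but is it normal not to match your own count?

Yes, that's completely normal. Seven seals in about 1,200 is a difference of 0.6%, which is very good agreement, as a few animals are always overlapping or hard to tell from rocks. Both counts round to 1,200, so report that, with no need for a third count.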